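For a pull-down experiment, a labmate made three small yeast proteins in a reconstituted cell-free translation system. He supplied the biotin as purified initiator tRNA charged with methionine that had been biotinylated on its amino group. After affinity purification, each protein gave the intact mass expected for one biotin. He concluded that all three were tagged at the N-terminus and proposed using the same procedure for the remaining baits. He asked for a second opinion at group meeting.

An intact mass counts labels without locating them. That matters when a finished protein is exposed to a reactive compound such as a 2-pyridinecarboxaldehyde, which can attach at unintended sites on some proteins and should be compared with alternatives on each. His proteins never met such a compound. The biotin arrived already joined by a stable amide to the initiating methionine, whose blocked amino group allows it to occupy only the first position. His conclusion stands, and he can make the remaining baits the same way, with his routine mass check.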